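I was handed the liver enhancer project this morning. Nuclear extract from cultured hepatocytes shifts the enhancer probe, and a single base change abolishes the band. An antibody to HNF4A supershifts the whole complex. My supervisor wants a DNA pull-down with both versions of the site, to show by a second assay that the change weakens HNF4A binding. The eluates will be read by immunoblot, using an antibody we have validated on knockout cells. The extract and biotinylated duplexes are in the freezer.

My first question is whether one side-by-side pull-down is enough. It can fail when the job is to discover an unknown factor by mass spectrometry. Sticky proteins swamp the candidate list, and some real factor lands on the mutant beads, so subtracting the control may delete the answer. For that job I would bind twice, passing the mutant-bead supernatant to fresh wild-type beads and the wild-type-bead supernatant to fresh mutant beads.

But I am blotting for one known protein. The other proteins on the beads will be invisible to the antibody, and there is no list for HNF4A to get lost in. A faint band in the mutant lane will simply be part of the measurement. I also want both sites to see identical input, so the ordinary parallel experiment is the right one.

Here is what I will do.

1. I will couple equal amounts of the two duplexes to streptavidin beads, measuring the unbound DNA to confirm matched loading. A third tube gets beads without DNA.
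2. I will adjust the extract to our gel-shift salt and add poly(dI-dC), titrated so that the specific shift survives.
3. After setting aside an input sample, I will give each tube an equal share and rotate them for about an hour in the cold room.
4. I will save the unbound material, wash all tubes alike, and elute in SDS sample buffer, since I don't need active protein back.
5. I will blot input, unbound and bound samples together, keeping the signal in the linear range.
6. I will express recovery as a fraction of input and repeat with independent extracts.

If the base change weakens binding, the mutant beads should consistently recover less HNF4A than the wild-type beads, and the bare beads should recover almost none. I can start coupling this afternoon.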